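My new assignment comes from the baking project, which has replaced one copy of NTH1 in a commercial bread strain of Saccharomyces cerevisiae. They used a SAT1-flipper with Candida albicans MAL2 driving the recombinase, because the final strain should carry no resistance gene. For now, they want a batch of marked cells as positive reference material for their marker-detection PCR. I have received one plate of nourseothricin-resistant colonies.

I should grow this batch as patches on YPD agar with 10 or 75 µg/mL nourseothricin. A selective shake flask is the tempting way to get bulk material, but this construct gives poor growth in drug-containing liquid. That observation comes from W303 and has no reported magnitude. My bread strain is the same species, so plates are the prudent choice, and a small selective tube on the side will show whether it shares the problem.

To settle the dose, I will streak the unmodified baking strain beside the transformants and require that it fail while they grow well. Single colonies then go onto fresh selective plates as squares roughly 2 cm across. Following one or two days at 28–30 °C, I will collect some cells in water for DNA and freeze the rest in 15% glycerol at −80 °C.

An unselected flask would make an unreliable reference, because leaky FLP expression can remove the very sequence we want to detect. I will estimate the marked fraction by plating equal volumes and dividing colonies on drug by colonies on plain YPD.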